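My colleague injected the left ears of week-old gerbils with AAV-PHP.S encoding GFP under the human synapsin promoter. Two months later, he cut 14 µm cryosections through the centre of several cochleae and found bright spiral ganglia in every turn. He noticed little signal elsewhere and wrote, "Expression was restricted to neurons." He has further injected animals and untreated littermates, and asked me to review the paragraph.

I told him that these sections cannot support "restricted". With this vector in neonatal gerbils, most inner hair cells (IHCs) can be labelled despite the promoter, possibly because the local dose is high. His cuts cross the hair cell row and catch only a few cells per turn. He needs to see along the row, so I recommended the following.

1. Fix both cochleae in 3.7% formaldehyde for one hour, then decalcify in 0.12 M EDTA for seven days.
2. Make 220 µm vibratome sections perpendicular to the modiolus, at 0.02 mm/s and 0.6 mm amplitude. Retain one per turn showing the IHC row with its neurons. This is the change that matters most.
3. Block in 16% goat serum with 0.6% Triton for two hours.
4. Stain for 72 hours at 4°C with chicken anti-GFP (1:500), guinea pig anti-parvalbumin (1:200) for neurons and rabbit anti-calretinin (1:500) for IHCs. Use position too, since some neurons contain calretinin.
5. Give secondaries 48 hours, then clear and mount in FOCM.
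6. Collect 30 µm confocal stacks at 40×, stepping 1 µm for neurons and 3 µm for IHCs.
7. Count total and positive neurons per ganglion volume and IHCs per 100 µm. Positive IHCs must exceed the mean of non-neural background by two standard deviations.

For each cell type, he should report survival (total/control density), transduction (positive/total density) and yield (positive/control density). Neonatal injection can cost over half the neurons, which a percentage of survivors conceals. The untreated littermates should supply the control values, because vector can reach the opposite ear.

The evidence for IHC labelling covers few animals and one titre, so his own counts should decide the wording. Any claim about glia or outer hair cells will require further markers.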